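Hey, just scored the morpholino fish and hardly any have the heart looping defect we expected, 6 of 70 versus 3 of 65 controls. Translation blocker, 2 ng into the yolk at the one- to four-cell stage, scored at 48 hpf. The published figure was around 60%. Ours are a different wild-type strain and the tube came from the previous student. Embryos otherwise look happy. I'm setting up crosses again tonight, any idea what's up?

My best bet is that you're delivering too little active morpholino from that old tube. Your 9% versus 5% is indistinguishable from background. In order, I'd check these:

1. The stock may have aggregated or be mislabeled. Heat it at 65 °C for 10 minutes, vortex, and check absorbance at 265 nm in 0.1 N HCl against the datasheet. Confirm that its sequence matches the paper, and store it sealed at room temperature.
2. The dose may be low. Calibrate your drop in oil (about 124 µm across is 1 nl), then inject 2, 4 and 6 ng into one clutch, with matched control morpholino and uninjected siblings. Add fluorescent dextran and score only evenly labeled embryos.
3. Your strain may have a mismatch at the target or be less sensitive. Sequence the site in the parents, and cross the published strain tonight if you have it.

Aim for 50 embryos per group and score blind, matched by stage, because delay alone impairs looping. Check that your definition of a defect matches the paper's too.

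If higher doses give the defect in otherwise healthy fish, confirm it by mRNA rescue. If nothing changes, order fresh morpholino. Should that also fail, or only work in sick embryos, try F0 CRISPR with three guides, since the published phenotype could be off-target.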